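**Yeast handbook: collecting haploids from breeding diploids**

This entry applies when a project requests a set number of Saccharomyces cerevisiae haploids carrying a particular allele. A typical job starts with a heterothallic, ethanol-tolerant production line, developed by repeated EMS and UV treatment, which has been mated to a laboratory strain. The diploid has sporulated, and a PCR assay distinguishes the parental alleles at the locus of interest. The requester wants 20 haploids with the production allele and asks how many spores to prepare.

1. **Read both strain histories.** If either includes mutagenesis or rearrangements, treat 1:1 as unverified. Alleles separate evenly at meiosis, but translocations and harmful mutations can kill spores and deplete linked alleles among survivors. Forty random colonies could therefore supply far fewer than 20 carriers. One half remains a reasonable default for wild parents with matching karyotypes.

2. **Genotype 50–100 unselected viable spores from this diploid.** Record the carrier fraction, p, and its 95% binomial interval. This step matters most, because other crosses may be skewed differently or not at all. If there is no time, budget for a pessimistic fraction and keep spare sporulated material.

3. **Do not estimate p from ethanol-selected colonies.** An allele can be enriched among tolerant segregants and still be uncommon overall. Only the whole population tells you what ordinary picking will deliver.

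4. **Size the batch.** Obtaining k carriers takes k/p viable isolates on average, but that number falls short about half the time. For about 95% assurance, use the smallest n for which np − 1.645√(np(1−p)) ≥ k − 0.5. If p were 0.25, 20 carriers would take 80 isolates on average and 108 for assurance.

5. **Recalculate at the lower confidence limit.** A pilot gives only an approximate fraction. A limit of 0.20 would raise the batch to 136.

6. **Divide by the establishment rate.** The formula counts living cultures. If half the dissected spores establish, 136 cultures require 272 spores, or 68 tetrads.

7. **Keep every colony, including small and late ones.** Choosing large colonies adds a growth bias. Also keep survivors from incomplete tetrads, since complete tetrads normally show 2:2 and would hide the losses.

8. **Genotype the batch with both parents as controls.** Compare the final fraction and interval with the planning value, and file the counts so that the next user of this diploid has a measured starting point.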